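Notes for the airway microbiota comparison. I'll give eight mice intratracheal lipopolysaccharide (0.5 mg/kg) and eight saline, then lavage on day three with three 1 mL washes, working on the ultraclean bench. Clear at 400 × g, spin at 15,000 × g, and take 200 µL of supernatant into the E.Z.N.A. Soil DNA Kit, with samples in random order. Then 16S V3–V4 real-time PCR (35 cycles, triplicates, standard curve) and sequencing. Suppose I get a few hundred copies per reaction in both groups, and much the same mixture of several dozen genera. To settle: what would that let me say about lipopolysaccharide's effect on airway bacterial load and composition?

Follow the bacteria through your tubes first. The 400 × g spin removes host cells and any bacteria attached to them. The 15,000 × g spin then pellets the free bacteria, so the supernatant you extract contains mostly cell-free DNA. You would be discarding nearly all of what you want to measure, from a sample that had little to begin with.

Now consider what each step adds. Saline, catheters, tubes, kit buffers, columns and PCR mix can all carry bacterial DNA even when sterile, and the clean bench does not remove it. Such background commonly amounts to roughly tens to hundreds of copies per reaction, sometimes more, spread across many genera. That is enough to explain your whole signal. Random ordering distributes it evenly, making the groups look alike, and you list no blanks to reveal it. The lipopolysaccharide may also contain DNA from its source organism, although that would show as a narrow, treatment-specific signal, which your supposed result lacks.

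That result would therefore tell you essentially nothing about the effect on load or composition, and it would not show that there is no effect. The likeliest reading is shared reagent background. Extract the high-speed pellet instead, ideally examining the low-speed pellet too. Carry saline sham lavages through the same equipment, alongside extraction blanks, PCR blanks and an aliquot of the lipopolysaccharide, and quantify and sequence them all. Add a small known bacterial spike to separate aliquots before spinning to check recovery, and interpret only loads and taxa clearly above background.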